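A test adjusted to suit a strong responder can turn "less" into "none". An inherited fluorescent label in mice, for example, can light up one nerve pathway and leave another dark, probably because it is too faint for scattered fibres. A strongly expressed viral label reveals the missing route.

Or take embryonic neurons growing on stripes of a guidance protein. A coating that repels one population leaves a second evenly spread, apparently indifferent. With five times as much protein, the second gathers on the stripes. Both blanks come from a test too weak for its subject.

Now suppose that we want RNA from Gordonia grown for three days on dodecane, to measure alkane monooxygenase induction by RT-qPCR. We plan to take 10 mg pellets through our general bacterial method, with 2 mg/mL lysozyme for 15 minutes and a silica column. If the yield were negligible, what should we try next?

Once again, a setting that suits easy subjects would be judging a harder one, which may show nothing until its threshold is crossed. The digestion corresponds to the faint label or the thin coating, and the empty tube to the dark pathway or indifferent neurons. We would be tempted to call the waxy envelope enzyme-proof and abandon a good method.

In fact, Gordonia lyses reliably with enough lysozyme, although no analogy could tell you how much. Resuspend the drained pellet in 100 µL at 40 mg/mL, leave out detergent, and give it an hour at 37 °C. Keep the silica column and follow with DNase. Nearly every preparation should be intact, whereas switching to steel beads, or following the enzyme with TRIzol, mostly fails.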